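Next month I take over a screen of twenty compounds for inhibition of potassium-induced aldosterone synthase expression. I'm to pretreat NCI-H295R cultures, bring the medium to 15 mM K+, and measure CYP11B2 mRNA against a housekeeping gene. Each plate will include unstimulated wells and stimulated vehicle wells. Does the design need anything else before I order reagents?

Having no response to inhibit is a real concern with mouse adrenal fragments, where 5 mM K+ induces Cyp11b2 in females but not detectably in males. My material, though, is a human cell line that induces CYP11B2 at 15 mM. There are no animals to select or glands to pair.

The planned wells already show the size of induction on each plate. I'll calculate 2^(−ΔΔCt), compare each compound with stimulated vehicle, and check viability as I would in any screen. I'm ordering the reagents and keeping the design.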